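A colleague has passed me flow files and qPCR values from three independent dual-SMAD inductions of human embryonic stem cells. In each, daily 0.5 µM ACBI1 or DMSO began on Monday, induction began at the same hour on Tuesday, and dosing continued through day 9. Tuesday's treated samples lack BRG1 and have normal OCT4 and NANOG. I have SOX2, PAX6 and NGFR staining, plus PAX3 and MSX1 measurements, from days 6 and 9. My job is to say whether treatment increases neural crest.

A hasty answer based on PAX6 alone could miss a real shift, because crest cells would be a minority among cells that keep or even raise PAX6. I need to read the markers together.

Could the schedule also hide an effect? That happens when a degrader arrives with the induction medium or later, so that cells receive the cue before depletion has taken hold. Here, dosing began on Monday and induction on Tuesday, by which time BRG1 was gone and the pluripotency factors were intact. Treatment then continued to the end. That concern doesn't apply, and I can make the ordinary comparison with vehicle.

1. I'll apply compensation and exclude debris, doublets and, where a viability stain allows, dead cells, treating all files alike.
2. I'll set marker thresholds from the staining controls and hold them fixed between treated and vehicle samples within each run.
3. I'll gate cells negative for both SOX2 and PAX6, then find the NGFR-positive cells among them. I'll express both populations as percentages of all retained single cells.
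4. For PAX3 and MSX1, I'll subtract the reference gene Ct to get ΔCt, then subtract the matched DMSO ΔCt to get ΔΔCt. Provided amplification efficiencies are close to 100%, fold change is 2^(−ΔΔCt).
5. I'll average technical replicates and treat each induction as one biological replicate. Keeping days 6 and 9 separate, I'll plot the three paired differences with their mean and confidence interval, using the ΔCt scale for transcripts.
6. I'll report increased crest if the jointly gated population rises consistently, with the dorsal transcripts as support. If it doesn't, I'll report no detectable increase under these conditions and give the uncertainty.

I'll describe the outcome as an effect of ACBI1, since the compound also degrades SMARCA2 and PBRM1. That is the question I was asked, and the existing files are suitable for answering it.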